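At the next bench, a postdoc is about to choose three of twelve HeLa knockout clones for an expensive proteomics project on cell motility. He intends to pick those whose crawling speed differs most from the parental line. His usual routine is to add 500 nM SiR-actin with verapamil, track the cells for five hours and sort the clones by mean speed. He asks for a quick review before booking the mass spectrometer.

The staining needs to change before this ranking can guide the proteomics. At 500 nM, SiR-actin slows HeLa migration, and with verapamil it produces actin aggregates and extensive blebbing as early as one hour. He risks selecting clones for how they respond to the stain. Dropping to 100 nM still causes blebbing. SiR-XActin largely avoids these artefacts and has no significant effect on migration. He should add 500 nM SiR-XActin about two hours ahead, without verapamil or washing, and choose his three clones from those tracks.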